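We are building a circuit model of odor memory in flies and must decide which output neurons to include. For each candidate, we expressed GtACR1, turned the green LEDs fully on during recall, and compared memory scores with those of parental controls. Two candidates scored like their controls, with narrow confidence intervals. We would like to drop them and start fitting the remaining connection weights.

Dropping a neuron assumes it contributes nothing. Your scores arise as light drives the opsin, the neuron alters network feedback, and the fly also reacts to the light. The effect is therefore a function of dose d:

E(d) = experimental mean(d) − control mean(d).

Nothing forces this function to grow with d, so E(maximum) can be precisely zero while dimmer light changes memory. Before pruning, measure E at 1, 5, 20 and 100 percent, each with parental controls. Keep both neurons unless effects are negligible throughout and inhibition is verified.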